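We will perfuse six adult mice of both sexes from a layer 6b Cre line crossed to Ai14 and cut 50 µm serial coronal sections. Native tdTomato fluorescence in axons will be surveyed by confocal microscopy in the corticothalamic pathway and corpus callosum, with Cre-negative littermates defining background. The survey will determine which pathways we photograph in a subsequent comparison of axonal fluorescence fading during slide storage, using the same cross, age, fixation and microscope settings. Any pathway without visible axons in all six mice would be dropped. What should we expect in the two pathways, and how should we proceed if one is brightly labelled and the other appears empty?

I expect some dependence on the driver, because layer 6b lines capture different populations. Some label neurons projecting to the thalamus, especially its higher-order nuclei, while others favour cells with mainly ipsilateral cortical axons. Without knowing the line, my best guess is visible corticothalamic labelling and few or no axons crossing the callosal midline. Fibres in the white matter just beneath the labelled somata would not necessarily be callosal.

Suppose the thalamus is bright and the callosum looks empty. Could dropping the callosum be a mistake? Thin, sparse axons can escape detection by native fluorescence, and antibody amplification might reveal them. That would matter if I were claiming that the projection does not exist. But I am choosing where to measure the fading of native fluorescence, with the same cross, age, fixation and settings. An axon invisible in this survey would give me no starting signal in that comparison, so finding it with an antibody would not change my choice.

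Could I miss a usable signal by chance? Serial coronal sections cross the callosum many times, and six animals make one poor perfusion or unusually weak recombination an unlikely explanation for consistent absence. A bright pathway in the same brains also shows that the reporter was expressed and survived processing. Conversely, I might mistake white matter autofluorescence for axons, but the Cre-negative littermates cover that. Germline recombination would be obvious from widespread red tissue.

Keeping only one pathway does limit the fading result to that pathway, but it still lets me compare storage times, and the reasoning holds whichever of the two turns out to be bright.

I see little risk in the selection rule. I would go ahead as planned, photograph the bright pathway and drop the one that is empty across the six mice, recording it as having no detectable native tdTomato signal under these conditions.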